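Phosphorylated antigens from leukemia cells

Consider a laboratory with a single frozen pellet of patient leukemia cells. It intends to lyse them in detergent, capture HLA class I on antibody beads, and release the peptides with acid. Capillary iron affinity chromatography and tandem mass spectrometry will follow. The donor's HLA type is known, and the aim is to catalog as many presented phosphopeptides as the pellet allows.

Success depends heavily on cleanup. C18 retains hydrophobic substances, so detergents and polymers can accompany the peptides and suppress their ionization, while hydrophilic peptides wash away. Hydrophilic interaction chromatography (HILIC) instead holds peptides while these contaminants pass through.

Include 100 U/mL Benzonase and 2 mM MgCl₂ in an EDTA-free lysis buffer, because intact DNA can obstruct the capillary. Dissolve the dried immunopurified peptides in 10 µL of 200 mM ammonium formate, followed by 90 µL acetonitrile. Apply them to a conditioned 10 µL polyhydroxyethyl aspartamide tip equilibrated in 90% acetonitrile/20 mM ammonium formate, pH 3. Wash with 100 µL of that solvent and collect two 100 µL elutions in 50% acetonitrile/0.2% acetic acid.

Before Fe-NTA enrichment, carboxylates must be masked. Treat thoroughly dried peptides twice with 80 µL anhydrous 3 M methanolic HCl in a fume hood, drying after each round. Fifteen minutes per round gives nearly complete esterification with fewer side products than an hour.

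HILIC's advantage rests on limited evidence and may shrink for clean samples. A divided practice sample can test it against C18.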